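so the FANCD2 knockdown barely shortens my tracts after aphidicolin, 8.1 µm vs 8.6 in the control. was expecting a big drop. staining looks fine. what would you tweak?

I'd look at the aphidicolin dose and timing first. Low doses, around 0.2 to 0.4 µM, slow forks, whereas the big drop expected without FANCD2 usually reflects degradation after a sustained stall. To test that, label with CldU and then IdU for 30 minutes each, wash, and give 4 mM HU for five hours. Run your aphidicolin treatment alongside, plus untreated cells and a BRCA2 knockdown as a positive control. Score IdU/CldU ratios on about 150 two-colour fibres, since raw lengths also vary with fork speed and stretching.

If BRCA2 knockdown lowers the ratio and FANCD2 knockdown doesn't, suspect residual protein. Blot the same batch of cells at 48 to 72 hours, check that FANCD2 foci are gone, and try a second siRNA. If neither lowers it, check the HU is fresh and the IdU is washed out thoroughly. Once you see shortening, rescue with 50 µM mirin would support MRE11-dependent degradation.

If you meant to measure progression in low-dose aphidicolin, add it only with the second label and extend that pulse to 60 minutes. Aim for roughly half the normal fork speed in controls, because stronger inhibition can hide a difference.

Should it stay flat, compare FANCD2-deficient PD20 cells with their complemented partner, which takes knockdown efficiency out of the question.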